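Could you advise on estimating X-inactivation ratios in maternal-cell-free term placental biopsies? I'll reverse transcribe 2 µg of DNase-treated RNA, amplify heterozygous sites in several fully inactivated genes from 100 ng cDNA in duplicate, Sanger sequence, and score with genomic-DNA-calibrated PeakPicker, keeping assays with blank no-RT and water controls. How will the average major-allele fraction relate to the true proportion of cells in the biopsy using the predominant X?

Let's start with what the peaks respond to: the amount of each allele in the amplified cDNA, weighted by how efficiently each terminator is incorporated and detected. Heterozygous genomic DNA gives us a known 50:50 reference to correct that weighting. With fully inactivated genes, each cell contributes only one allele, so transcript proportions track cell proportions.

Now suppose every cell used the same X. Could we still see a second peak? Genomic DNA could supply one, but we have DNase treatment and blank no-RT controls. The water controls address carryover, and maternal cells and escape genes are excluded. That leaves sequencing background, roughly a few percent in clean traces. To make complete skewing look random, the false peak would have to approach the real one in height. We would instead see one dominant peak and read roughly 0.95 to 1.

Could taking the major allele itself bias us? Near 50:50, noise and allele-specific expression differences always push the larger fraction upward, so a true 0.50 might read roughly 0.53 to 0.55. That bias fades as skewing increases, and using several genes limits the influence of any one regulatory variant.

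So we should expect the average major-allele fraction to follow the true proportion approximately one to one: a biopsy with 80% of cells using the same X should read about 0.80. We will slightly overestimate near 0.50 and have trouble separating nearly complete from complete skewing. Because placenta grows in clonal patches, that estimate applies to the biopsy we sampled.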